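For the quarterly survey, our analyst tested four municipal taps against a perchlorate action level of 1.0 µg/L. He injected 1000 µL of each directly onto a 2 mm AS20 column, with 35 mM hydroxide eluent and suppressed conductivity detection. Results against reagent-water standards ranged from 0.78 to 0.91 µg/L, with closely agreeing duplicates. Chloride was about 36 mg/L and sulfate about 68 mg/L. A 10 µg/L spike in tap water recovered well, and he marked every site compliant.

These taps should be flagged as probable exceedances awaiting confirmation. With injections this large, the tail from normal chloride and sulfate levels can remove a third to a half of the apparent perchlorate near 1 µg/L. Duplicates share that error, and a high spike understates it.

He should fortify comparable perchlorate-free water at 1.0 µg/L, keeping the volume unchanged. Recovery equals that response over the equivalent clean standard's, and estimated concentration equals reading over recovery. Evidence across laboratories is mixed, so he needs his own figure, followed by confirmation using matrix-matched calibration.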